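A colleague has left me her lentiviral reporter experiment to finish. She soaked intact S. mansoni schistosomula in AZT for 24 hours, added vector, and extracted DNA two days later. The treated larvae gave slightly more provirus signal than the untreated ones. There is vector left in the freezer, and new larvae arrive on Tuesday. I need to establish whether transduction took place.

Most people would repeat this with nevirapine, reasoning that worms might not activate AZT. But nevirapine needs no activation and can also leave the signal untouched in these larvae. An equal or somewhat higher reading is what I should expect even with integration. That expectation rests on little evidence, so I want direct support from our own samples.

On Tuesday I will compare equal doses of DNase-treated vector, one active and one kept at 65°C for two hours. Heating should nearly eliminate early and late cDNA at 24–48 hours. It should also clearly reduce relative provirus, calculated as retrotransposon-anchored preamplified copies over copies in equally diluted, unamplified DNA, with two anchor sets.

Her DNA goes for junction sequencing. I want vector ends adjoining at least 30 uniquely mapped host bases at mapping quality 30, deduplicated and merged within 250 bases, with exact terminal CA joins listed separately.

Heat sensitivity plus authentic joins would support transduction. If either is missing, I will look for leftover plasmid or unintegrated DNA.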